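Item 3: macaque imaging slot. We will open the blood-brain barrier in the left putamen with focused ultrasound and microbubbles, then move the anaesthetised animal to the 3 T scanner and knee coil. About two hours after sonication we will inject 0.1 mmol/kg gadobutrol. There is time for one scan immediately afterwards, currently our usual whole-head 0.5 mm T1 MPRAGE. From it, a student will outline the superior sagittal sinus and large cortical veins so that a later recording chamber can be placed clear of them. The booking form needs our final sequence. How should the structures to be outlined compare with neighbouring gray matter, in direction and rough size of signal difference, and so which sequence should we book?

The relevant interval is the one between injection and imaging. The two hours since sonication affect how much gadobutrol leaks into the putamen, but the student is outlining venous blood, which will have received the agent only minutes earlier. Without contrast, blood at 3 T has a T1 of roughly 1.7 seconds against about 1.3 for gray matter, and would look similar or darker. At 0.1 mmol/kg, an early blood concentration of around 0.5 mM and a relaxivity of 4 to 5 per mM per second bring that down to roughly 0.35 seconds. At a usual inversion time near 0.9 seconds, blood has therefore largely recovered while cortex remains substantially suppressed.

I see no credible mechanism for reversing that contrast. Flow voids are chiefly a spin-echo concern, and a short-echo gradient-echo readout preserves signal from slow venous flow. Susceptibility losses from deoxyhaemoglobin and gadolinium are small at echo times of a few milliseconds once the first pass is over. Clearance during a long 0.5 mm acquisition will reduce enhancement, but blood T1 should remain far below that of cortex for tens of minutes.

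The dura also enhances and could blur the sinus margin, but it is a thin sheet, distinguishable from tubular veins across slices, and slight overdrawing errs towards clearance for the chamber. Partial volume will obscure the smallest veins, whereas the requested vessels are around a millimetre or more across. Any putaminal enhancement lies too deep to interfere. A dedicated venogram would thus add little, while displacing the anatomical image needed to position the chamber.

Book the usual whole-head 0.5 mm T1 MPRAGE, immediately after injection as planned. The superior sagittal sinus and large cortical veins should be clearly brighter than neighbouring gray matter, at roughly two to three times its signal. I am confident of the direction and the sequence choice, though the ratio is an estimate.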